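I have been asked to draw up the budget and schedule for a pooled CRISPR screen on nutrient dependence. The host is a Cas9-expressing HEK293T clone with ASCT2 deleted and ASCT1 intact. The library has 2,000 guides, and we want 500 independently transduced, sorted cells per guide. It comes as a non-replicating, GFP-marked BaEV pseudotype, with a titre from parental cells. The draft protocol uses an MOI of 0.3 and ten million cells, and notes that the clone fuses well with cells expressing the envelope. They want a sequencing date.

I cannot give a date until I know how many cells this vector will enter, because library coverage depends on that. The draft assumes about 26% positives, but the parental titre mostly measures entry through ASCT2. Human ASCT1 alone may give an effective titre a thousandfold lower or worse. The fusion result does not reassure me, since ASCT1 supports fusion well even when vector entry is poor.

My first choice is to have the library repackaged with VSV-G and titred on our clone. We only need guide delivery, so nothing ties us to BaEV.

If the group wants to keep this stock, I will pilot MOIs of 0.3, 1, 3 and 10 on the exact clone. I will run parental cells and an ASCT1/ASCT2 double knockout alongside it, all handled identically. Background could rival the signal, especially with spinoculation, so I will collect enough events for about 100 positives.

From the background-subtracted fraction f, I will calculate r = −ln(1 − f)/MOI. I can then predict f = 1 − exp(−r × MOI), but only within the doses tested.

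The number to sort is the required yield divided by (f × recovery). We need one million cells. Supposing r is 0.001, the draft dose gives an f of about 0.0003. At 50% recovery, I would have to sort nearly seven billion cells. The proposed ten million would yield about 1,500, which is less than one per guide. A severalfold gain from spinning would not save us.

For simple labelling, I could expand a few positives and recheck their receptors in case they were unrepresentative. Here, expansion cannot restore guides that never got in.

The thousandfold figure comes from thin evidence and varies by clone, so I will treat it as a rough guide. I will budget for repackaging and set the sequencing date after titration on our cells.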